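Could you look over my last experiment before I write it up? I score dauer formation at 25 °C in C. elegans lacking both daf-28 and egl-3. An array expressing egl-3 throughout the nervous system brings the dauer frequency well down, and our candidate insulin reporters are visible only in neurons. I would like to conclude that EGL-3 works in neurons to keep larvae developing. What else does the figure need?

Add intestinal and muscle lines, each scored against non-transgenic siblings. Convertases can sometimes rescue from tissues that make no detectable substrate, possibly through secretion, so intestine might match or beat your neuronal array. The evidence for this in dauer formation is thin, and labs differ for unknown reasons. Other phenotypes are rescued only from particular neurons, so check yours directly. Above all, delete endogenous egl-3 separately in neurons and intestine in the daf-28 background, and confirm with single-copy rescue. Claim a neuronal requirement only if neuronal deletion raises the dauer frequency.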